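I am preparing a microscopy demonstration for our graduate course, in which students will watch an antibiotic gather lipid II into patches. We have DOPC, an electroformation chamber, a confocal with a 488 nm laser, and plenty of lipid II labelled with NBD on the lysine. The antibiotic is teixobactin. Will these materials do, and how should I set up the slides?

A hasty verdict against your probe would cost you a needless synthesis. A dye on the lysine can conceal clustering when a ligand engages the pentapeptide stem, but teixobactin leaves that stem free in membranes, so use the stock you have.

Electroform DOPC vesicles containing about 0.4 mol% probe in 300 mM sucrose. Pipette them into teixobactin in 300 mM glucose on BSA-coated slides, and prepare a matching slide without antibiotic. Have the students excite at 488 nm and score patches that appear only with treatment as lipid II clustering.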